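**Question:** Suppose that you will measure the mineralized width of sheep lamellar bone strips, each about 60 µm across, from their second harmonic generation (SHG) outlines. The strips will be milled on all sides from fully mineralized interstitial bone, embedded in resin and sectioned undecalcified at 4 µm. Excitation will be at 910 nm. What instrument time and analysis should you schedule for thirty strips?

**Model answer:** The plan takes the outline of one constituent, collagen, as the outline of another, mineral. This fails wherever the first occurs without the second. At a forming bone surface, deep osteoid can give brighter SHG than mature bone despite having far fewer fibrils, perhaps because mineral weakens the signal. Its roughly 8 µm width would matter in so narrow a specimen, and would call for a registered mineral map of the same section.

That error requires unmineralized matrix at the edge. These strips are cut on every side through fully mineralized bone, so they carry no osteoid, and collagen and mineral end together at the milled face.

Only SHG time is needed. Calibrate the pixel size, set the gain on the bone, and measure perpendicular widths at several positions, reporting one mean for each strip.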